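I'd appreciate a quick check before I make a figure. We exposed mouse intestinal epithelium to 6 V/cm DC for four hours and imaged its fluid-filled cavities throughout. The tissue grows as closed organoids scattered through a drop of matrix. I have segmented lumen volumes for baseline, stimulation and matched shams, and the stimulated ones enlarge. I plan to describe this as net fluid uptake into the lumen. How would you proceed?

Proceed as you planned. Migration can reverse the volume response when a dome is joined to a monolayer that crawls in the field, probably by breaking its rim. Those experiments require stalling the sheet first. Your organoids are closed bodies in matrix, with no attached monolayer or rim, so that step is unnecessary.

Divide each lumen's volume by its own baseline, average within each chamber, and plot field against sham across independent preparations. Enlargement beyond the sham response supports your conclusion that the field causes net fluid entry.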